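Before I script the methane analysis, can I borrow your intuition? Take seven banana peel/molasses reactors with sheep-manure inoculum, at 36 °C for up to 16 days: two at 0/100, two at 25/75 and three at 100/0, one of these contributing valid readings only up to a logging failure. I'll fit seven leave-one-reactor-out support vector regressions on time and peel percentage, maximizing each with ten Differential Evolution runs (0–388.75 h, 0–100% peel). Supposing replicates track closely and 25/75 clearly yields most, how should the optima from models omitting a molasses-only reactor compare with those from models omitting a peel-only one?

Support vector regression fits a smooth surface through the readings, and Differential Evolution just searches that surface for its highest point. With only two inputs, the ten searches should usually agree, so the question is whether dropping a reactor changes the surface much.

If you omit a molasses-only reactor, its closely matching twin still anchors 0% peel. If you omit a peel-only reactor, two remain at 100%. The logging failure would matter if it left that end without late readings, but at least one complete peel-only record always survives. Both kinds of model also keep both 25/75 reactors, which supply the high ground. Losing half the molasses readings could nudge a strongly regularized fit a little more, but the underlying curves are the same.

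I'd therefore expect closely similar optima from both sets, with similar predicted methane, late in digestion and at a blend in the broad neighbourhood of 25% peel. The precise percentage will reflect how the kernel interpolates between your three tested compositions.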